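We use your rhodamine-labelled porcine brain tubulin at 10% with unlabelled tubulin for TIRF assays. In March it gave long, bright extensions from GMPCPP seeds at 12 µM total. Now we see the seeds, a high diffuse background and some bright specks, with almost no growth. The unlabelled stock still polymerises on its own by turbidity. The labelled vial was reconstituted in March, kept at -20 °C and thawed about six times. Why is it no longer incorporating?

The labelled tubulin has most likely denatured. Tubulin keeps poorly in solution at -20 °C and loses activity with each thaw. Inactive protein still fluoresces, giving the diffuse background, and aggregates give the specks. That vial can't be rescued.

With a fresh vial:

- Reconstitute on ice to 5 to 10 mg/ml in BRB80 with 1 mM GTP.
- Spin at about 100,000 g for 5 to 10 minutes at 4 °C to remove aggregates.
- Snap-freeze single-use aliquots of 1 to 2 µl in liquid nitrogen and store at -80 °C.
- Thaw quickly, keep on ice and use within a few hours.

To confirm, compare old and fresh label at 10% with the same seeds and buffer. While waiting, try 12 µM unlabelled tubulin alone on seeds by interference reflection or DIC, if available. Growth there points to the labelled vial, and may let you collect data without it.

If fresh label also fails, make new GTP and oxygen scavenger, since glucose oxidase mixes acidify over time, and check that the chamber reaches 35 to 37 °C, as an unheated oil objective cools it. Then spin the unlabelled stock, remeasure its concentration and try 15 µM. Turbidity assays usually run well above 12 µM, so a partly inactive stock can still pass.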